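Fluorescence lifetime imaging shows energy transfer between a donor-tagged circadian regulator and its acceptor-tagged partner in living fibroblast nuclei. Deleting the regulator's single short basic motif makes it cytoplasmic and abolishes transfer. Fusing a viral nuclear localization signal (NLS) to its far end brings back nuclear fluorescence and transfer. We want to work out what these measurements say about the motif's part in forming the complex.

Transfer requires both a shared compartment and association. Deletion may remove both, and an added basic NLS might restore both, wherever it is attached. Rescue is therefore compatible with either role for the motif.

Distinguishing them requires altering the motif while preserving import. Importin mainly reads positions one, two and four of the classical monopartite core, so substitute only position three, once with alanine and once conservatively, without any extra NLS. Verify nuclear localization and remeasure lifetimes against wild type. Lost transfer then implicates the motif beyond import, whereas unchanged transfer leaves the other positions untested.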